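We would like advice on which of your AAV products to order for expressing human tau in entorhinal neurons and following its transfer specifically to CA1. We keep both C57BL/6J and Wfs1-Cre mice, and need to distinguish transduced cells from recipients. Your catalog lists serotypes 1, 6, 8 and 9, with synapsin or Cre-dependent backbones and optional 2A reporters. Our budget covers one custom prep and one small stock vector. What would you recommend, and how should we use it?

I would spend the custom prep on a Cre-dependent AAV9 encoding GFP-2A-human tau and use your Wfs1-Cre mice, whose dorsal layer II island cells project to CA1. Synapsin would also drive expression in dentate-projecting neurons. Choose P301L tau unless you need wild type.

1. Buy stock Cre-dependent AAV9 GFP to establish coordinates and serve as your tau-free control.
2. Start at AP −4.85, ML +3.45, DV −3.3 mm from bregma. Even in Wfs1-Cre mice, DV −3.7 can shift spread toward the dentate. The best depth may vary with serotype and volume, so confirm that GFP axons reach CA1 stratum lacunosum and spare the dentate.
3. Pilot one medial entorhinal deposit of 100 to 200 nL at about 5 × 10¹² vg/mL and 50 nL/min, waiting ten minutes before withdrawal. Include Cre-negative littermates.
4. Stain for GFP and human tau (HT7) at four and eight weeks. Transduced somata carry both, while candidate recipients have only tau.

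CA1 pyramidal cells also express Wfs1, so exclude injections producing GFP-positive CA1 somata, where stray virus could mimic transfer.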